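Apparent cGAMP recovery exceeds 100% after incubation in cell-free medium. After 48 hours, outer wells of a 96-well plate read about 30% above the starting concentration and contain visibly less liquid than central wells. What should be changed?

Stop using the outer wells for samples, because evaporation is concentrating the cGAMP. Losing about 23% of the volume would account for a 30% rise.

Fill the perimeter with 200 to 300 µL of sterile water or PBS and use the inner 60 wells, ideally at 150 to 200 µL each. Top up the incubator's water pan and keep the plate away from the door. Since there are no cells, you can also use an adhesive foil seal or small screw-cap tubes, one per time point, which is the most reliable option over 48 hours. Equilibrate bicarbonate medium in CO2 before sealing, or add 10 to 25 mM HEPES, and spin down condensation before sampling.

On the next run, weigh the tubes at the start and end, or measure the volume in spare wells, aiming for less than 5% loss. Freeze a time-zero aliquot and assay it alongside the final samples, with standards in the same medium. If recovery remains high at constant volume, check incubated medium without cGAMP for background.

For the existing data, multiply concentration by final volume over starting volume if you measured them. Otherwise, exclude the outer wells and treat the central ones cautiously, since milder evaporation there could hide some degradation.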